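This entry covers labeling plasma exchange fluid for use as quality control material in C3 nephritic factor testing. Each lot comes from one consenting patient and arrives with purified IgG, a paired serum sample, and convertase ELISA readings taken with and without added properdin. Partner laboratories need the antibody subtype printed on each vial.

1. Log the lot as undetermined. Properdin-inhibited antibodies often remain ELISA-positive with properdin, and independent ones also lose signal, so the incoming readings cannot justify a label.
2. Mix the paired serum 1:1 with normal serum to restore C3. Run two-step hemolytic time courses with and without Salp20 (6.25 µg/mL of undiluted serum). This is the deciding test, because blocking properdin exposes otherwise hidden activity.
3. Read each arm after its control lysis reaches background, since timing differs between arms. Express lysis relative to matching pooled serum, and use that arm's healthy mean plus three standard deviations as the cutoff.
4. Assign "independent" if both arms are positive, "inhibited" if only the Salp20 arm is, and "dependent" if only the untreated arm is.
5. Verify the lot's IgG in properdin-depleted and normal serum. Compare strengths, because weak stabilization in normal serum does not exclude inhibition.
6. Attach an ELISA properdin titration run beside functionally typed lots. It provides support only, because no validated binding threshold separates the subtypes.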